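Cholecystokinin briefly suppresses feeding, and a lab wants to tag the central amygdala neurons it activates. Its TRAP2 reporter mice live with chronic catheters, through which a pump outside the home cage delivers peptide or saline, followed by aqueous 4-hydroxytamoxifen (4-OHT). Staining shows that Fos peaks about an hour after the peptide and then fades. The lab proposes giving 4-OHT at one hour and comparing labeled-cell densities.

Give 4-OHT at one hour, as proposed. Labeling reflects the CreER present while the drug acts, so approximately:

Labeled cells = background + delivery response + stimulus response.

When delivery requires restraint and a needle, as with formalin, the middle term is substantial. Waiting about five hours then helps, provided the stimulus response lasts.

Here a remote pump delivers everything without anyone touching the mouse, making the middle term negligible. Contrast therefore depends on catching the brief peptide response, which waiting would only shrink. Dose both groups on schedule and compare their densities, with mice as replicates.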